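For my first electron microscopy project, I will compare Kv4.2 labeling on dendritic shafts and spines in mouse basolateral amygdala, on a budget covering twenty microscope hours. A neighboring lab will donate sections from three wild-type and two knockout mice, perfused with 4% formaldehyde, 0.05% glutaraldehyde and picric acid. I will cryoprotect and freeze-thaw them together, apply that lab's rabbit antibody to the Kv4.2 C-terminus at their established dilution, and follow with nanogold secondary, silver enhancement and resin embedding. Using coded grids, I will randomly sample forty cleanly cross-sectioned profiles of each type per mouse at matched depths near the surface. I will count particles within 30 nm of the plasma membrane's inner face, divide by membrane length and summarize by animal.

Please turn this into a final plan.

The microscope budget looks workable, if not generous. Five mice with eighty profiles each make 400 profiles, or three minutes apiece. Amygdala neuropil often offers several usable profiles in one field, and particles and membrane lengths can be measured afterwards from saved images.

The usual ways for this comparison to mislead are already covered. Nonspecific antibody binding and spontaneous silver deposits could resemble sparse labeling, but the knockouts, processed alongside, reveal that background separately for shafts and spines. Labeling fades with depth, but matched sampling near the surface keeps this from favoring either compartment. Shafts offer more membrane than spines, which dividing by length corrects, and clean cross sections make that length measurable. The Kv4.2 C-terminus is cytoplasmic, so counting along the inner face is appropriate. Loss of the epitope seems unlikely with so little glutaraldehyde and an antibody already established in the donating lab.

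What remains mainly limits interpretation. Reagents may penetrate the postsynaptic density poorly, so the result describes accessible Kv4.2 labeling and cannot give absolute channel numbers. Many individual spines may carry no particles, which is expected for such short stretches of membrane, and those zeros belong in each animal's summary. Three wild-type mice can probably show a large, consistent difference, although a small one could remain unresolved.

Your protocol can stand as the final plan. Freeze-thaw and label sections from all five mice together at the established dilution, silver-enhance, embed and code the grids. Image forty randomly sampled shafts and forty spines per mouse at matched depths, which allows about four hours per animal. Finish the 30 nm counts and length measurements before decoding, then report particles per micrometer as paired shaft and spine values for each wild-type mouse, with the knockout values beside them.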